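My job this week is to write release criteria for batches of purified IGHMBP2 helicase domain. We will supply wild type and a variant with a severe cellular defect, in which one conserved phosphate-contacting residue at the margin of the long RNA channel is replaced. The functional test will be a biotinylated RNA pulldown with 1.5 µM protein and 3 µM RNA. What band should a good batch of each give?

I am tempted to write "variant band faint or absent", but that could fail perfectly good protein. The UPF1 R843C helicase domain can be recovered almost like wild type at micromolar concentrations, although the mutation is very disruptive in cells. For IGHMBP2, I will pencil in a strong band as well.

Findings on such mutants are mixed across labs, so the specification has to come from our own assay. I need reference lots of both proteins, with identity confirmed by mass spectrometry. I will test them together in replicate under the exact release conditions, include no-RNA beads for each, and set acceptance ranges from the fraction of input recovered.

If the reference variant sits near wild type and clear of background, later batches should do likewise. The certificate can then say "binds RNA under the test conditions". It will say nothing about affinity unless we measure Kd, and "non-binding" will appear only if recovery matches the no-RNA beads.

I will release each batch on identity, purity and agreement with its own reference lot.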